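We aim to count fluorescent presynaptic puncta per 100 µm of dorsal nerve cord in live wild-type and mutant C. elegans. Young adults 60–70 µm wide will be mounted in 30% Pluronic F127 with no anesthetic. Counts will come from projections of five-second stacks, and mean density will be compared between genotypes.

Crawling persists in the set gel, carrying adults roughly 100 µm per stack, or about 25 µm with 40 µm spacers, so puncta could be missed or counted twice. We will therefore press coverslips onto 30 µm beads in the gel, reducing mid-body and tail displacement to 1–2 µm. The nose remains mobile and will be excluded. As findings vary by laboratory, we will first compare punctum movement with punctum separation in brief recordings of compressed and uncompressed animals. Densities will be calculated from flattened mid-body segments imaged in sessions of about ten minutes.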